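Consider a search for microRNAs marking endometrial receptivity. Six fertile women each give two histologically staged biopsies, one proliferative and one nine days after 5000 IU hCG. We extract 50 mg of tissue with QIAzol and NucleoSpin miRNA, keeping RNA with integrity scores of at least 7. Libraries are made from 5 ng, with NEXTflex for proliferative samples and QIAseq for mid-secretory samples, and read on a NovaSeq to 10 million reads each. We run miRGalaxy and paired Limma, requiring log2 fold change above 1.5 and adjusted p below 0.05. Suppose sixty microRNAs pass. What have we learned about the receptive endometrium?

Every proliferative library was made with NEXTflex and every mid-secretory library with QIAseq, so kit and cycle phase change together. Small RNA library preparation captures some microRNAs much more efficiently than others, largely because adapter ligation depends on sequence and structure. Had we used one kit throughout, each microRNA's bias would be shared by both phases and would mostly cancel, as biases from our common sequencer and counting pipeline should. Here, NEXTflex uses adapters with randomized ends, while QIAseq uses different ligation chemistry and incorporates unique molecular identifiers, and the two favour different sequences.

Could that be large enough to matter? Our threshold of 1.5 on the log2 scale is about 2.8-fold, and kit differences for individual microRNAs can be several-fold, sometimes tenfold or more. The same RNA prepared both ways could plausibly give dozens of hits. Pairing removes differences between women, but the kit effect repeats in the same direction in all six, which is exactly the consistency that Limma rewards with a small p value. Good RNA integrity and deeper sequencing cannot help, and global normalization cannot remove a sequence-specific bias. Nor can we add kit as a covariate, because it is identical to phase in our design.

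We have therefore learned that sixty microRNAs differ between two combinations of phase and kit. Some probably reflect real endometrial changes, but we cannot say which, and other real changes may have been masked. We should remake the libraries from all twelve RNA samples with one kit, keeping each woman's pair in the same preparation batch. At 5 ng per library, we should have ample RNA left. Hits from that comparison, confirmed by RT-qPCR, would be markers of the mid-secretory phase and reasonable candidates to test for a link to receptivity.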